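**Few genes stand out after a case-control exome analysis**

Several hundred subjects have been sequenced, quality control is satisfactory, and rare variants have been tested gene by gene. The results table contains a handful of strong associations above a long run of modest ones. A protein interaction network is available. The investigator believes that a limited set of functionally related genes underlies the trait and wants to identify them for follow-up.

**Fix:** Restrict HotNet2's starting heat to network genes with a false discovery rate below 0.5, and extend the list to the top 20 whenever fewer qualify. Needing that extension is normal.

**Why it works:** An underpowered test leaves many causal genes near the top without making them significant. HotNet2 can separate these from noise through their connections, but it rarely recovers an unheated gene. Its false positives mostly come from the input too.

**Procedure:**

1. Rank all m p-values from smallest to largest.
2. Calculate m × p(j)/j at each rank j. A gene's q-value is the smallest such value at its own or any later rank.
3. Retain genes that are in the network and have q < 0.5.
4. If the count is under 20, use the 20 highest-ranked network genes.
5. Score retained genes as −log p, score all others as zero, and run HotNet2.
6. Record the output for all four values of the edge threshold δ, noting persistent genes. There is no established best choice.
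7. Review each member's association evidence. With only a couple of hundred subjects, about half may be false.
8. Report strong hits without network partners separately.

**Adjustments to avoid:** An FDR limit of 0.05 offers little beyond single-gene testing and can leave too few genes for the program to run. Cutting where the local FDR curve turns can give either very few true genes or overwhelmingly false ones. Filling the list to 50 or 100 can drive precision below half.

**Scope:** Support comes from simulations with closely connected causal genes, and 20 is only a practical floor. To see what chance produces, shuffle case-control labels and redo the testing, selection and network search. Expect little benefit if causal genes are unconnected. Tumor data, common variants and highly polygenic traits may require longer lists.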